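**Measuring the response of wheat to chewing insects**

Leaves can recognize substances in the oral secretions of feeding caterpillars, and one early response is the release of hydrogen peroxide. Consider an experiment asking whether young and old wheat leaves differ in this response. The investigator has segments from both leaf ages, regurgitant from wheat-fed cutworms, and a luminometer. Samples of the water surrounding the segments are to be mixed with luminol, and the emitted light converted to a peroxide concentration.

Adding regurgitant directly risks a false negative, because the stimulus may also inhibit the detection reaction. In rice, crude Mythimna loreyi secretions can erase the visible burst, and they interfere even at 1:500. Further dilution reduces elicitation, and heating is unlikely to help.

The remedy is separation by size. Centrifuge the regurgitant, then dialyze the unheated supernatant across a 3.5 kDa membrane, for example overnight in several large changes of cold water. Apply the retained liquid to rested segments at 1:100, multiplying the dose by the ratio of final to initial sample volume. Sample these and water controls before treatment and at around one, three and five hours. Express each concentration as an increase over its baseline.

The procedure rests on one insect and one plant, so verify it for cutworms. In tissue-free tubes, compare the light gained from 2 µM H2O2 in water and in working dilutions of crude and dialyzed regurgitant. A persistent shortfall calls for more dialysis and matched standards. Since small elicitors may be lost, interpret the results as responses to the larger components.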